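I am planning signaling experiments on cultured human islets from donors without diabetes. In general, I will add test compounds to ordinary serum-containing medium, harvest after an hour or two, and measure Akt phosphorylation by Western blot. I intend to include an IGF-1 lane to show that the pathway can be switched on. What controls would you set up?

Human islets kept in serum can show almost no rise in phospho-Akt after 90 minutes of IGF-1, yet respond at both Thr308 and Ser473 when the insulin sensitizer MSDC-0160 accompanies it. Your planned lane could therefore be flat on a perfectly good blot. The cause is unknown and findings vary between labs, so test your own preparations.

Run vehicle, each agent separately and both together for 90 minutes. Normalize to total Akt, comparing within each of several donors. Keep IGF-1 alone if it responds reliably. If only the combination responds, adopt that.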